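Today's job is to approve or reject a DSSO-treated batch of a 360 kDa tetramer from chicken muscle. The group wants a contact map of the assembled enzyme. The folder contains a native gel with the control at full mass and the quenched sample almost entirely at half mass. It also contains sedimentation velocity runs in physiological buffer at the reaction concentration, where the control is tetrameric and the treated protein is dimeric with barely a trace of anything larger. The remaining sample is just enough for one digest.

A half-mass band makes me pause when electrophoresis is the only evidence. Weakly joined subcomplexes can part in a native gel after DSSO modification while remaining associated in buffer, and in that situation I would compare treated and untreated protein by size exclusion before deciding.

Here the centrifuge has already looked at the protein in solution, at the working concentration, with no gel or electric field involved. The treated enzyme is dimeric there too, while the control holds together. The dissociation is real, and the plain reading of the gel stands.

Could I rescue some tetramer? The whole tube barely supports one digest, so a trace fraction would be useless, and a column run would only repeat the answer. Digesting everything would give me links that I could not attribute to the assembled enzyme.

I am rejecting the batch. I will request fresh protein, try a small series with less DSSO and shorter incubations alongside a solvent-only control, and scale up a condition only if it preserves the tetramer.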